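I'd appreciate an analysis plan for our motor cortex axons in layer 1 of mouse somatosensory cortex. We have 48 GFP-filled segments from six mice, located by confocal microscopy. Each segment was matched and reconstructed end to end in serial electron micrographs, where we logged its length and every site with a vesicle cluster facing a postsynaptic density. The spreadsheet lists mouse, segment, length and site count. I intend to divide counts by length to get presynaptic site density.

Your division is the right calculation. Counts on filled axons need correcting when fluorescent swellings stand in for synapses, because some swellings have none and some synapses sit between them, to a degree that varies among preparations. Your sites were identified by ultrastructure along the whole of each segment. Empty swellings never entered the count, and shaft synapses are already in it, so proceed as usual.

1. Confirm that lengths are in micrometres and follow the axon's path in three dimensions, using the correct pixel size and section thickness. Any branch that contributed sites must also contribute length.

2. Apply one counting rule throughout. For presynaptic site density, a site facing two partners counts once. Treat sites cut by the volume boundary consistently, and keep segments with zero sites in the table.

3. For each mouse, add up the sites, add up the lengths, and divide the first total by the second. Multiply by 100 to express the result per 100 µm. Pooling within a mouse keeps very short segments from having undue influence.

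4. Average the six mouse values. Segments from one animal share its biology and tissue processing, so the mouse is your independent unit.

5. Calculate a 95% interval as the mean ± 2.57 × SD/√6, where SD is the standard deviation of those six values and 2.57 is the t value for five degrees of freedom.

6. Plot the individual segments grouped by mouse, with each mouse's density overlaid, so readers can see both levels of variation.

7. Report the result as presynaptic sites per 100 µm, identified by electron microscopy. Give the synapse criteria, total length, numbers of segments and mice, and fixation, and say whether lengths were adjusted for shrinkage.

The estimate describes this projection in layer 1, and you can report it as it stands.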